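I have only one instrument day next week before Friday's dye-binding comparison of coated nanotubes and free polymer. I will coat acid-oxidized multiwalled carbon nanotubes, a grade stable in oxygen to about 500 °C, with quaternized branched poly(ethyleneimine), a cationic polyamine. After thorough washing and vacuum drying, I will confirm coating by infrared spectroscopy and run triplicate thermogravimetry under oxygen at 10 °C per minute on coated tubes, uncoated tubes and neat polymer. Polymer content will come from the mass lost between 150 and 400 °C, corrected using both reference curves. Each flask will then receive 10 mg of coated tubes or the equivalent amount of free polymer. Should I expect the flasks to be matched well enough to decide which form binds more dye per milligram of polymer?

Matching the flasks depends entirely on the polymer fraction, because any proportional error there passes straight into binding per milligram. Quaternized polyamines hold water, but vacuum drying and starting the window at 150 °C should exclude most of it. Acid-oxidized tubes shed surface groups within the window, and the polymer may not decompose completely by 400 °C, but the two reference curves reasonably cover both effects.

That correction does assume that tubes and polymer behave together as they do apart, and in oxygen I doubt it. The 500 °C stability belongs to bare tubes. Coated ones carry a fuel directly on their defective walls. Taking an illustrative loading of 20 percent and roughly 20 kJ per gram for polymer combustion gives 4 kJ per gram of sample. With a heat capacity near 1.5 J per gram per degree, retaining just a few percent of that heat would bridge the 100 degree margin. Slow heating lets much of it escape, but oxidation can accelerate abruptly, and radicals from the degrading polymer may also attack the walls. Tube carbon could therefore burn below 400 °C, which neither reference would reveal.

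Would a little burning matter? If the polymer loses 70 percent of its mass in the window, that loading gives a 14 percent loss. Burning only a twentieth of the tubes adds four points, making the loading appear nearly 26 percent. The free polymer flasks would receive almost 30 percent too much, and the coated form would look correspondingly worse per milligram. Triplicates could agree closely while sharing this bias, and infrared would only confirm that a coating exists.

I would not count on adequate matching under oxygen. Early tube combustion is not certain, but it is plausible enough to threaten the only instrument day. Removing the oxygen would protect the tubes, yet the calculation would still require bound polymer to leave the same residue as bulk polymer. A film on an acidic carbon surface might char differently, and the reference curves could not reveal that either.

Composition offers a firmer handle than decomposition temperature. A polyamine contains plenty of nitrogen, whereas oxidized tubes contain very little. If elemental analysis gave, say, 0.1 percent for bare tubes, 10.1 percent for neat polymer and 2.1 percent for coated tubes, the loading would be 2.0 divided by 10.0, or 20 percent. Each free polymer flask would then need 2 mg. Early burning cannot distort this figure, since the analyser deliberately burns everything.

I would book replicate CHN measurements on those three materials in place of thermogravimetry and calculate the doses from them. Use the exact quaternized polymer applied to the tubes, and weigh every sample dry, since it takes up water readily. Provided the nitrogen increase stands well above measurement noise, this should support Friday's comparison.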